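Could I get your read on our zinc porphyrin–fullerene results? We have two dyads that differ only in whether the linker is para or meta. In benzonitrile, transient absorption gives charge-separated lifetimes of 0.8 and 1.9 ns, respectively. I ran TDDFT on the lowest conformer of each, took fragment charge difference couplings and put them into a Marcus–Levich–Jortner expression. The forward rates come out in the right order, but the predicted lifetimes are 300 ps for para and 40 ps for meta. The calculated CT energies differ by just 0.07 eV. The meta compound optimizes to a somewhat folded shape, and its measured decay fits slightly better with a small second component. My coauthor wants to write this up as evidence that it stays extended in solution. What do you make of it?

I wouldn't claim it stays extended yet. First, check that recombination uses the CT to ground state coupling, and whether it's a two-state value. Mixing with nearby local excitations can inflate that while affecting forward rates much less. This isn't universal, so check by diabatizing the ground, local and CT states together, adding states until the couplings settle.

One optimized conformer may also misrepresent the ensemble, since dispersion corrections with implicit solvent often overfavour folding. Calculate rates for several folded and extended conformers of both dyads.

Inverted-region rates are also very sensitive to energetics, so take driving forces from electrochemistry and calculate solvent reorganization for each conformer. See whether shifts of 0.1 to 0.2 eV reverse the ordering.

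The quickest clue is that second component. Tens of picoseconds with the fullerene anion signature near 1000 nm would suggest a folded minority alongside an extended majority. For independent evidence, compare both dyads with a porphyrin reference, looking for a red-shifted Soret band and weak CT absorption. If that's inconclusive, present extension as a hypothesis.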